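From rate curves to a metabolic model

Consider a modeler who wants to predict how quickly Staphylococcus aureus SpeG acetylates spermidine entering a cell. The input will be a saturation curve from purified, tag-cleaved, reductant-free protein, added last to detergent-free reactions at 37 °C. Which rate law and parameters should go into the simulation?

Fitting that curve alone would build one assay's behavior into every prediction. This enzyme's apparent efficiency rises more than a thousandfold when polyamine pre-incubation accompanies detergent, lower temperature, less protein and more acetyl-CoA. Turnover increases, half-saturation falls, and spermidine cooperativity weakens without disappearing.

Obtain a second curve with all the changes, since their individual importance is unsettled. Store enzyme with 4 mM spermidine in buffer containing 0.01% Triton X-100. Dilute through a 40× stock with 0.4 mM spermidine to about 2.5 nM final monomer, covering up to 1.5 mM substrate including carryover. Initiate with acetyl-CoA at 1 mM final and allow five minutes at 22 °C, verifying linear product formation. Before attributing anything to pre-incubation, run enzyme stored without polyamine under those same conditions.

Fit v = kcat[E][S]^h/(K^h + [S]^h), where K is the half-saturating concentration and h is the Hill coefficient, and compare the fit with h fixed at 1.

Neither protocol is established as representing the cell, even though one uses body temperature. Run the simulation with both parameter sets, state the conditions and addition order behind each, and treat conclusions that differ as unresolved.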